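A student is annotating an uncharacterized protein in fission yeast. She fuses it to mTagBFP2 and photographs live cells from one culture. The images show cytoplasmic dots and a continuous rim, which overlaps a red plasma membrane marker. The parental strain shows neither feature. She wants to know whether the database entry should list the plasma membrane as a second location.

The rim has been seen only through mTagBFP2. In budding yeast, this tag gives many internal proteins a false surface signal that varies between experiments. That observation comes from one laboratory and is untested in fission yeast, so she needs to check it in her own cells.

The check follows from the possible sources of the light:

Rim signal = autofluorescence + native surface protein + surface signal caused by the tag.

The parental strain measures the first term. The membrane marker overlaps the second and third equally well, so neither control separates them. Moving the tag to the other terminus keeps the suspect fluorophore. Changing the fluorophore, however, should preserve the second term while removing any contribution peculiar to mTagBFP2. Because that contribution may fluctuate, the comparison also needs repeating.

She should therefore make a GFP fusion with identical promoter, linker, terminus and copy number, image both strains together on three or more days, and calculate rimmed cells divided by total cells for each strain and day. A recurring rim in both colors supports the annotation. A rim found only in blue is probably an artifact.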